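Leave protein-loaded baculovirus unfiltered after concentration

When baculovirus is used to carry passively loaded, soluble protein into mammalian cells, filtering the concentrated stock severely reduces protein delivery while barely lowering the reporter-gene titre. Taking a preserved titre as proof of an unharmed stock is therefore unsafe. Titre measures gene delivery, and a stock can retain that while delivering protein poorly.

Skip the final filter, because unfiltered concentrate delivers protein much better. A workable routine is to filter only the dilute supernatant. Clarify the culture at 4,000 × g for 10 minutes, pass the supernatant through 0.45 µm PVDF, and pellet at 80,000 × g for 90 minutes. Resuspend the pellet from 35–38 mL in 1 mL of ice-cold sterile PBS, pH 7.4. Stocks made this way deliver both protein and DNA well, although whether the early filtration costs some cargo is unknown. Work aseptically, since you have given up a final barrier against contamination.

The titre falls too little for bulk loss of transducing virus to explain the effect. One possible cause is that filtration shears the envelope and releases soluble cargo. Another is that the filter retains cargo-rich aggregates or particles that contribute little to titre, in which case dispersing them or using larger pores might help. Omitting the final filter works whichever is right.

Judge handling steps by protein delivery to cells as well as by titre. With mCherry as cargo and eGFP as the gene reporter, use flow cytometry to read mCherry at 4–8 hours and eGFP at 24 hours, when each peaks.

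To check a different system, filter half of a concentrated stock and compare equal, non-saturating volumes of the two halves on cells. Omit the filter if protein delivery falls disproportionately, keep it if both signals hold, and adjust the dose for virus loss if both fall equally.

The loss is established for baculovirus passively loaded with mCherry in Sf21 cells and assayed on HEK293T cells. Final filtration is untested for Cas9, base editors, tethered cargo and other enveloped carriers, so treat it as a risk there rather than a certain loss. No particular membrane or flow rate is known to avoid the problem. For stocks used only to deliver DNA, filtration remains reasonable.

For protein delivery, filter the dilute supernatant, handle it aseptically from then on, and leave the concentrate unfiltered.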